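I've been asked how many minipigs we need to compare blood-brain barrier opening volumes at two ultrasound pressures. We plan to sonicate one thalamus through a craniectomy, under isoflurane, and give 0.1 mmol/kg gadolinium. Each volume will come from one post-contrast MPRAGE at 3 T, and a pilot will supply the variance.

Skull thickness would normally be my worry, but the craniectomy removes it. What bothers me is that one image must reveal a small addition to an uneven background. Wherever tissues already differ in brightness and tracer still circulates, faint leakage is hard to isolate. Here, enhancing thalamus could merge with nearby white matter. Weak openings would score as zero, and I'd calculate group sizes from a distorted mean and variance. FLASH would flatten the background, but its bright vessels could pad the volumes.

So the pilot needs T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, which also darkens flowing blood while leaked gadolinium stays bright. I'll start at TR 700 ms and TE about 6.4 ms, with fixed injection and scan delays. Its advantage comes from macaques, and labs' results are mixed, so in pigs it's only a suspicion. I'll run both sequences in alternating order, confirm dark vessels on SPACE, and compare contrast-to-noise against the opposite thalamus. If SPACE holds up, its volumes go into the power calculation.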